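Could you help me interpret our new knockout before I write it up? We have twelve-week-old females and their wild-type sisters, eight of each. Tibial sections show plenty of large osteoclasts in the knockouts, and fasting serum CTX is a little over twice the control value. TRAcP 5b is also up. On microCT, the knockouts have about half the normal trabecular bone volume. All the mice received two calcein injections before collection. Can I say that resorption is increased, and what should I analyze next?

Most people would start by reading the high CTX as increased resorption, and for your mice that is right.

That reading becomes unreliable when bones are dense and osteoclasts are plentiful. An enlarged bone surface probably carries so many poorly working cells that CTX rises even though bone is not being cleared. Dividing by TRAcP 5b cannot safely correct this, because TRAP secretion may also be impaired, so those lines need resorption measured directly in culture. Your knockouts have half the normal trabecular bone. The scans, sections and serum agree, and you can proceed as usual.

1. Confirm that both groups were bled at the same time of day after the same fast, and that duplicate readings agree and fall within the standard curve.
2. Treating each mouse as one observation, calculate the knockout/wild-type CTX ratio and its confidence interval. Report TRAcP 5b separately as an indicator of osteoclast number.
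3. Measure trabecular bone volume fraction, number and thickness, along with cortical thickness, using matched regions and the same threshold in every scan.
4. With genotypes concealed, score osteoclast number per bone perimeter and eroded surface per bone surface.
5. Read the calcein labels in undecalcified sections. Divide the distance between labels by the days between injections to get the mineral apposition rate. Multiply this by the mineralizing fraction of the surface, which is the double-labeled fraction plus half the single-labeled fraction, to get the formation rate.

If the CTX interval lies above one, report increased resorption, with the histology alongside it. Raised formation would indicate high turnover with removal outpacing replacement, while reduced formation would mean that both processes contribute to the deficit. You do not need spleen cultures to support either conclusion.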